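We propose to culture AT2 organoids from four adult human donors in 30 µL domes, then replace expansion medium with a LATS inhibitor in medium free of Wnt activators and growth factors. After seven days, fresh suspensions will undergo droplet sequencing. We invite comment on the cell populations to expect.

This proposal selects maximal induction without trying anything milder, and useful yield often peaks short of the maximum. Gourd seeds soaked in dense gene-silencing bacteria, for instance, give fewer silenced seedlings than those in dilute suspensions, possibly through stress.

The excess here is withdrawal on top of LATS inhibition. For unknown reasons, the organoids can become unhealthy and resist dissociation. I would expect low recovery, with injury signatures that could be misread as AT1 biology.

I recommend adding the inhibitor to complete expansion medium, which still induces AGER and has supplied cells suitable for sequencing, although the viability gain is unquantified. Allow up to thirty minutes in TrypLE, checked every four. The applicants should then anticipate AT2 cells alongside AGER-positive cells, most of them transitional.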